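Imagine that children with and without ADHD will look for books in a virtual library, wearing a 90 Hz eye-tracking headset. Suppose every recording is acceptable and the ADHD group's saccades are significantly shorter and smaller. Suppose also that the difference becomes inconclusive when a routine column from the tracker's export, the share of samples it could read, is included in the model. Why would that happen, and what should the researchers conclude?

**1. Why would acceptable recordings give such a fragile result?**

A cutoff limits how much each recording loses, but it does not make the groups lose equal amounts. In this kind of task, adjusting for unequal loss can turn significant duration and amplitude differences inconclusive, even when most children lose about 1% or less and the worst lose around 10%.

The reason is unsettled. One untested idea is that gaps cut or erase long saccades, making the remaining ones look shorter. Another is that restless children both make shorter saccades and lose more samples, so adjustment takes away part of a real difference. Either would weaken the effect, so the weakening cannot choose between them.

**2. How should the analysis proceed?**

First, divide each child's invalid samples by total samples and multiply by 100. Next, compare the groups' loss separately for each task, looking at amounts, gap patterns and overlap. If amounts and patterns are similar, the ordinary comparison is appropriate.

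If loss differs, model each saccade outcome on group alone, then add the percentage as a continuous covariate. Report both group estimates and confidence intervals. Keep the second fit even if ADHD causes the loss, which could distort measurement regardless. Keep it also when the loss term is nonsignificant, because the group effect can still become inconclusive. The fits have never been compared for accuracy, so the adjusted one serves as a sensitivity analysis.

**3. What belongs in the conclusion?**

Had the estimates and intervals hardly changed, the researchers could say that the difference survived adjustment for overall loss, which leaves gap timing unexamined. Substantial shrinkage, an inconclusive effect or groups with no overlap in loss all call for a different statement. The library difference may well be real, but it did not survive. They should present both fits and state that this analysis cannot separate it from tracking quality.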